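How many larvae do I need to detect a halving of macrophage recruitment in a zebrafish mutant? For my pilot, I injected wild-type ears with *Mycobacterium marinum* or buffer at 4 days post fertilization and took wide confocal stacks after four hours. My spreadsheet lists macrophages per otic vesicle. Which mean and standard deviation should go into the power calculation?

Recount your stacks with the tissue around each vesicle included. By day 4, many recruited macrophages stop outside the ear, so your spreadsheet probably understates the response you hope to see halved.

Add a fixed band reaching to where infected and buffer cell densities converge. Using interior-plus-band totals, take half the infected-minus-buffer mean difference as your target effect. Use both groups' recalculated standard deviations to power the genotype-by-infection interaction. The undercount is known only qualitatively, so check it in your images instead of applying a correction factor. For interior-only scoring, repeat the pilot on day 3.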